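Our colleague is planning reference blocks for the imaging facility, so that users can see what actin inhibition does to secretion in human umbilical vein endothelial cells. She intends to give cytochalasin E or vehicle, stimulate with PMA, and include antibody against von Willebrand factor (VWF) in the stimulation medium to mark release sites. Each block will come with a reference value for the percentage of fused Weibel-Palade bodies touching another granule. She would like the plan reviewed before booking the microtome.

The plan needs one important change: the antibody must go on after fixation. In these cells under PMA, cytochalasin E combined with anti-VWF antibody takes the share of fused granules in contact from around 10% to around 50%. The drug does not raise it unaided, and antibody by itself adds little. Her block would display a joint effect under the name of actin inhibition, and the vehicle block would not reveal the error.

I recommend this procedure.

1. Pretreat with 1 µM cytochalasin E or matched vehicle for 15 minutes.
2. Stimulate with 100 ng/ml PMA for 10 minutes, keeping the drug or vehicle present and leaving antibody out.
3. Match the pH of all media. At pH 5.5, which retains VWF, contacts rise similarly with no actin drug.
4. Fix the cells, then label external VWF with antibody and 10 nm gold.
5. Cut serial sections and divide the number of fused granules touching another granule by the total number of fused granules scored.
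6. Score coded samples from at least three independent experiments.

If she wants to compare the blocks with older material labelled live, she should add drug and vehicle groups containing 1:500 antibody during stimulation. All four groups then get the same labelling after fixation and the same blind scoring. An increase confined to the antibody-containing samples should be catalogued as antibody-dependent. Any increase that survives without antibody calls for live imaging to confirm that granules merge.

The accompanying sheet should call the value a contact frequency, since touching does not establish fusion and emptied granules may escape labelling. It should also tell users to expect no rise with cytochalasin E, so that they do not mistake this for a failed preparation.

I approve the booking with the antibody-free drug and vehicle blocks as the facility's reference pair.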